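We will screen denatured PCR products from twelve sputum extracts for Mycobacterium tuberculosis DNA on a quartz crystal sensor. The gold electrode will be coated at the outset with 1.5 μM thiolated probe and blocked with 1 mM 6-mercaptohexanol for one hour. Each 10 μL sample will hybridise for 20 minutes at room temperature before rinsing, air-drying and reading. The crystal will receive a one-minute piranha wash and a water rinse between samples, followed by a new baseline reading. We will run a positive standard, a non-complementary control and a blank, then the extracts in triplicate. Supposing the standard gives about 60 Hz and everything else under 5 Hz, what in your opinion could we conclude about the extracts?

Any tuberculosis sequence in an extract must be amplified, separated into strands, captured by the probe and retained through rinsing before it can be weighed. Some product will reanneal and some will rinse away, but PCR normally supplies ample material, and a comparable standard giving 60 Hz would show that these losses are tolerable on a freshly coated crystal.

The difficulty comes between samples. Piranha is a powerful oxidant used to clean organic material off gold. It removes the captured target, but also destroys the probe and mercaptohexanol layer. To preserve the assay, most of that single molecular layer would have to survive dozens of washes, whereas even the first minute is likely to remove essentially all of it. The plan includes no recoating.

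The standard runs first and is therefore the only sample to meet an intact sensor. Every later sample meets stripped gold, and its target leaves in the rinse, apart from any nonspecific residue. The new baseline conceals the loss of the coating, while the non-complementary control and blank read low just as they would on a working sensor.

Nothing can therefore be concluded about the twelve extracts, since positive and negative ones could both give under 5 Hz. Repeating the standard after a piranha wash should confirm the failure. The extracts need retesting with fresh probe and blocker after every piranha treatment, or with a validated mild regeneration such as brief dilute HCl or NaOH, and with positive standards interspersed and at the end.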